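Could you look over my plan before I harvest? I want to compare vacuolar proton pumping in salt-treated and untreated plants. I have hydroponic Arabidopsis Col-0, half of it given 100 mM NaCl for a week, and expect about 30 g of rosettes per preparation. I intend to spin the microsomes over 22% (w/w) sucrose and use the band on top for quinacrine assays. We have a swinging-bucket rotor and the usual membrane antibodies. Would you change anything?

Most people would start by collecting the band above 22% sucrose, and that is the right choice here. The cut fails when tonoplast is denser than the cushion, which is about 1.09 g/mL. In shoots of the succulent halophyte Salicornia bigelovii, tonoplast lies at an estimated 1.11–1.13 g/mL, so similar plants need their membranes located on a continuous gradient first. Your plant is Arabidopsis, for which the light cut is well established. Go ahead as planned.

1. Grind the rosettes in your standard cold homogenization buffer with fresh reductant and protease inhibitors. Use identical EDTA and magnesium concentrations for both treatments, since ribosome retention changes where endoplasmic reticulum bands.
2. Filter the homogenate and clear it at 10,000 × g for 15 minutes.
3. Pellet the microsomes at 100,000 × g for 45 minutes, then resuspend them gently in buffer containing 250 mM sucrose.
4. Layer them over buffered 22% sucrose and spin at 100,000 × g for two hours at 4°C.
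5. Collect the band on the cushion, dilute it, pellet it and resuspend it for assay. Avoid carbonate washes and urea, which open vesicles and inactivate pumps.
6. Run your routine blots for V-ATPase enrichment and for plasma membrane, thylakoid, endoplasmic reticulum and mitochondrial contamination.
7. Using equal amounts of protein, start quinacrine quenching with Mg-ATP. Confirm that bafilomycin prevents it and ammonium reverses it.

Process treated and untreated plants side by side, and compare initial quenching rates across independent preparations.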